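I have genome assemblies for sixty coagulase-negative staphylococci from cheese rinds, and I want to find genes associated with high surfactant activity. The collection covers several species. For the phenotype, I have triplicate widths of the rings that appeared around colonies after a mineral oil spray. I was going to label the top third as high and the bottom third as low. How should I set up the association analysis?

Those rings form when surfactant leaves a colony, moves across agar and changes how oil droplets sit on the surface. Their width thus combines activity with mobility. Your low group could contain active strains whose poorly soluble peptides stay put, and your gene hits could partly reflect mobility. The extent of this bias is unknown, so check the phenotype first.

Regrow every isolate on paired plates from three independent cultures. Spray one plate and measure the rings. From the other, scrape each colony into 500 µL of sterile water, vortex for 10 seconds, and match optical densities if colony sizes differ. Set 20 µL on flat Parafilm and measure its diameter at one minute, with water and 1% SDS as controls. A reasonable score is (sample − water) / (SDS − water).

Plot this against ring width and retest isolates that disagree. Then run two association analyses on the continuous values, accounting for species and relatedness. Interpret drop hits as relating to extractable activity and ring hits as relating to surface reach. Do not average the traits.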